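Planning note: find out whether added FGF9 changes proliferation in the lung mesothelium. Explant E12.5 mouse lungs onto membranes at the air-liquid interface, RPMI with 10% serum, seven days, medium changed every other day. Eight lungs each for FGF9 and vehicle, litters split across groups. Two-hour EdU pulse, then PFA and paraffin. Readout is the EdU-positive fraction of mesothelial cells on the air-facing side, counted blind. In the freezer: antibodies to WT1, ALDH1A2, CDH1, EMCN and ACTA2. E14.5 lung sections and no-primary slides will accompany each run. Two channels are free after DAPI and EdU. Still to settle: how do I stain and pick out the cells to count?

WT1 and ALDH1A2 are the obvious pair, since both mark embryonic lung mesothelium. But these cells will have spent a week in serum, exposed to air, and whichever marker selects them also sets the denominator.

Suppose FGF9 raises the EdU fraction among marker-positive cells. Could that happen with no change in proliferation? It could if expression fades in culture and FGF9 alters which cells retain it, for instance by preserving it in dividing cells. Blind counting would faithfully record that bias. Splitting litters deals with differences in developmental stage, but has no bearing on this.

Now suppose there is no difference, or hardly anything to count. Responding cells might have lost their markers and dropped out of the analysis. The E14.5 sections would still stain well, because they test the antibodies on tissue that was never cultured. They would expose a failed run, and the no-primary slides would expose secondary background, but neither shows that seven-day mesothelium keeps its markers. Using both antibodies offers limited protection, since WT1 helps regulate ALDH1A2 and they may fade together.

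What identifies these cells without depending on that programme? Their position does, as the single outermost layer. The main impostor there is epithelium that has reached the surface, which CDH1 would reveal. Endothelium is less likely to form that covering, and ACTA2 would be a poor exclusion marker because cultured mesothelium can switch it on. Position cannot prove ancestry, however, and mesenchyme could be exposed where the covering has been lost.

Stain for CDH1 and WT1 alongside DAPI and EdU. Count every nucleus in the outermost, CDH1-negative layer on the air-facing side, omitting torn or tangentially cut stretches, and calculate one fraction per lung. Record WT1 for each cell without requiring it for inclusion. If it is broadly retained in both groups, report the result as mesothelial proliferation. If it is patchy or differs with treatment, keep the same count but describe it as surface-cell proliferation, with the WT1 change reported separately.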